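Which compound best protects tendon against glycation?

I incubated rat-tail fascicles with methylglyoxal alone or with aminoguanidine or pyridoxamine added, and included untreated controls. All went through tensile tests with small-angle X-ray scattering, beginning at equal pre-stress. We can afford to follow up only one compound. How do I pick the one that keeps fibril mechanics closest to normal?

**Best answer:** Check whether the groups share a starting period, D₀, before ranking anything. At high concentrations, methylglyoxal can reduce it by 1–2 nm, comparable to normal extension before yield. A ranking by (D − D₀)/D₀ would confuse preventing that shortening with changing the period reached under load.

If D₀ differs, score each compound's closeness to untreated controls separately for D₀, absolute D at yield and stiffness (the peak slope of smoothed fibril stress against D, in MPa/nm). Choose using those differences and their confidence intervals, with percentage strain as a supplement.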